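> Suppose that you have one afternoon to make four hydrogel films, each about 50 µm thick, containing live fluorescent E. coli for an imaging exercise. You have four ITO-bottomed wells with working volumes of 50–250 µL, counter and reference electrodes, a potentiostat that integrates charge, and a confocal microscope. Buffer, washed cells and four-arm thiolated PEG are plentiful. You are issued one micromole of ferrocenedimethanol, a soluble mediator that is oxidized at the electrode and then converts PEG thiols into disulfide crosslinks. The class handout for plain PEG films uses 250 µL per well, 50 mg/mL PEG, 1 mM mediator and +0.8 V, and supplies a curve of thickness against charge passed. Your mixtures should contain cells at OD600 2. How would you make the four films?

Four wells at 250 µL and 1 mM use exactly my one micromole, so copying the handout leaves nothing for a second attempt. I would stop at a charge and write down 50 µm. For that to be true, the electrode must oxidize the mediator, the mediator must oxidize thiols, and enough crosslinks must accumulate to make a gel. Do cells disturb any of that?

They hardly obstruct it, since at OD600 2 they occupy well under one percent of the volume. Washing has removed reducing compounds in the medium. But I know that live E. coli can pass metabolic electrons to soluble oxidized mediators, and ferrocenium is a plausible acceptor. Any mediator they reduce returns to the electrode and is counted again without having made a crosslink. The charge could look perfect while the film is thin or absent.

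Washed cells without food should do this more slowly, so I can't be sure the loss is large. Could I just run longer? That would fix a small loss, but if cells consume the oxidized mediator before it travels 50 µm, extra time does little for the outer part of the film. Lowering the cell density would abandon the specification. I would rather raise the oxidant supply against the cells' limited capacity to consume it.

My allowance fixes the amount of mediator, but I can choose its concentration. A 50 µm film over even a square centimetre occupies only 5 µL, so most of the handout's liquid is unused. At the permitted minimum of 50 µL, the same allowance gives 5 mM in all four wells. Extra oxidant could stress the cells, though I expect a short exposure among excess thiols to be tolerable.

I'll use 50 µL per well with 5 mM mediator, 50 mg/mL PEG and cells at OD600 2, at +0.8 V. I'll grow the first film in increments, saving its mixture while I rinse and measure the retained cell layer by confocal, then make the other three at the charge that actually gave 50 µm.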